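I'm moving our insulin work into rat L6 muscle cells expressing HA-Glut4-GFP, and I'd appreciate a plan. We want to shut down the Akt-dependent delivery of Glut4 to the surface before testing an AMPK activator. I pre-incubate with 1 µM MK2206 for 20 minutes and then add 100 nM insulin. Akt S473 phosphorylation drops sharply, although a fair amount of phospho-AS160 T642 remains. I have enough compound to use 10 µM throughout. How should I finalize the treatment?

What stands out is that both of your readouts are phosphorylation signals, so you do not yet know whether any translocation survives. In cultured mouse adipocytes, MK2206 can eliminate that response while leaving substantial T642 phosphorylation. Increasing the dose to clear the band then adds risk with no further block. The S473 drop cannot decide matters either, since most of that signal can go without impairing translocation.

Findings are inconsistent across labs, and you have muscle cells, saturating insulin and a short pre-incubation. Test the relationship afresh as follows.

1. Prepare reporter cells with and without MK2206-resistant Akt2-W80A, keeping both constructs near endogenous levels.
2. Withdraw serum for two hours. Apply vehicle or 0.01, 0.03, 0.1, 0.3, 1, 3 or 10 µM inhibitor. I would allow 60 minutes, but whichever interval you use must carry into the final experiment.
3. Give half the wells at each concentration your 100 nM insulin for 30 minutes, leaving the rest unstimulated.
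4. Label external HA without detergent. Obtain background-subtracted HA/GFP ratios from around 50 cells per condition in at least three independent runs.
5. Compute the surviving response as (inhibitor plus insulin − inhibitor only)/(vehicle plus insulin − vehicle only). Adopt the lowest concentration within a tolerance set in advance from your noise, typically 5–10%.
6. At that concentration, require the mutant cells to translocate normally, with an insulin dose-response matching uninhibited controls. Also verify that the mutant has no effect without drug. This ties the block to Akt, which a viability test cannot do.
7. Blot parallel wells to confirm drug engagement and see how T642 tracks function. Do not reject a dose because a band remains.

The mutant's resistance is established only up to 1 µM. Failed rescue above that could mean either mutant inhibition or off-target activity. Bring in the AMPK activator once you have a condition giving both full blockade and full rescue.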